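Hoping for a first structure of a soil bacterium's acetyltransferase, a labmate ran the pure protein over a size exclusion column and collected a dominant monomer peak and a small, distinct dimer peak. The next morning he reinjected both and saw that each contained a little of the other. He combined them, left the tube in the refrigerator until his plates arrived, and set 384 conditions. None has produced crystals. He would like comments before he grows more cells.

Combining the pools is most people's first move, since they seem bound to end up identical. Yet they were still largely distinct after a night, so they could have entered the drops as different samples. Sometimes just one form crystallizes, and it stops doing so with storage. His plates tested neither form fresh.

Next time, the waiting belongs before the final column. He should separate and screen half the batch immediately, leaving half at 4 °C and several mg/mL. Within days the dimer may become the majority, enough for complete screens.

He should measure dimer / (monomer + dimer) from the peak areas of matched daily injections for at least three days. Rising void material or falling recovery ends the wait early, and gels with and without reductant will reveal proteolysis or disulfides.

At the plateau, with plates already prepared, he should fractionate, reject the valley and immediately screen both pools under matching conditions and mg/mL. Extra protein should be flash-frozen. The precedent is only qualitative, so either form could succeed. If a hit later fails, he should first retry newly separated protein.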